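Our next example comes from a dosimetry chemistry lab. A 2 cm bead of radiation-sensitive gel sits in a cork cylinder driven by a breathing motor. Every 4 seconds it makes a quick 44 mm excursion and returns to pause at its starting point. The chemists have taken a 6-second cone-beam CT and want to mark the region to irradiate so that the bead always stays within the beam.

Size that region from the known travel first. For diameter d and half-travel A, the bead sweeps πd³/6 + πd²A/2, here 18 cc. Tracing the fast image will probably give only about 5 cc, because few projections catch the bead away from its pause. At this diameter, the outline stays complete up to 10 mm of half-travel, then collapses by 15 mm to roughly 1.2 bead volumes. That boundary is uncertain on other rigs, so verify the region with a 4DCT maximum intensity projection before irradiating.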